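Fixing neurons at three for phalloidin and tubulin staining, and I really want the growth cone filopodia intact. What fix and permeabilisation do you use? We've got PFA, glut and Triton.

I'd use 4% PFA with 0.2% glutaraldehyde and 4% sucrose for 15 minutes at 37°C, then permeabilise with 0.1% Triton in PBS for 5 minutes. The glut preserves filopodia and microtubules much better than PFA alone. Make the fix fresh in PHEM (60 mM PIPES, 25 mM HEPES, 10 mM EGTA, 2 mM MgCl2, pH 6.9), or PBS if that's all you have.

Handling matters most, since filopodia retract quickly when cooled or rinsed. Skip the prewash, take one plate out at a time, and gently add an equal volume of warm double-strength fix down the wall into the medium. Replace it with normal-strength fix after two minutes, and never let the coverslip drain dry.

After the Triton, quench glut autofluorescence with fresh 1 mg/mL sodium borohydride in PBS for 10 minutes, watching for floating coverslips. Without borohydride, use 0.1% glut, quench with 100 mM glycine and put tubulin in far red. Wash, block in 3% BSA for 30 minutes, and give the tubulin antibody an hour (DM1A tolerates glut). Add phalloidin at about 150 nM with the secondary for 45 minutes, and image within a few days.

If soluble tubulin obscures individual microtubules, include 0.1% Triton in the fix. If your antibody dislikes glut, use warm PFA and sucrose alone. Avoid methanol, which ruins phalloidin staining.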